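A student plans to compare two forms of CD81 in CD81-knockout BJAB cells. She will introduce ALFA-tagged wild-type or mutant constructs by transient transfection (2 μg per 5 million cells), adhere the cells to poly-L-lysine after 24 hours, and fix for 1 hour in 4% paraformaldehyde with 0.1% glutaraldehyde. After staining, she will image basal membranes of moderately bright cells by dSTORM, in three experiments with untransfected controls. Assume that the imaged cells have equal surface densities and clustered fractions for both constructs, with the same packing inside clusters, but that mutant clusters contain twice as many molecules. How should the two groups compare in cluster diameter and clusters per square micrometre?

In dSTORM, fluorophores blink a few at a time, allowing each to be located with a precision of roughly 10 to 20 nm. The accumulated positions form a map from which clusters can be outlined and counted. The basal membrane of an adhered cell is approximately flat, so CD81 clusters can be treated as two-dimensional patches whose area equals the number of molecules they contain divided by their packing density.

Transient transfection produces widely varying expression, which could alter clustering if one construct were more abundant. Here, however, the imaged cells have equal surface densities, and the knockout background means that no untagged CD81 contributes to the clusters. Both constructs also share the same tag, fixation and staining, so repeated blinking should inflate their localisation counts by a similar factor.

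With the same packing, a mutant cluster containing twice as many molecules occupies twice the area. For patches of similar shape, diameter scales with the square root of area, so it increases by √2, or about 1.41. If wild-type clusters were 100 nm across, for example, mutant clusters would be about 140 nm across. Label size and localisation error broaden both slightly, which may bring the measured ratio a little below this value.

The number of clusters per unit area equals the surface density multiplied by the clustered fraction, divided by the molecules per cluster. The first two quantities are equal between groups and the last has doubled, so the number of clusters halves.

The mutant should therefore have clusters about 1.4 times as wide, with half as many per square micrometre. The total fraction of membrane covered by clusters should be about the same in both groups.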